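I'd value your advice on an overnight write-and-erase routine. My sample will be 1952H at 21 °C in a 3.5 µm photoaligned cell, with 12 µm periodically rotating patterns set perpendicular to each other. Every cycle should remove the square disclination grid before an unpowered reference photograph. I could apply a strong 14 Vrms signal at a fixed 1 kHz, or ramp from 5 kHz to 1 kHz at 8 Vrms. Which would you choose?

Take the ramp. Going directly to 1 kHz can leave you photographing a partly recovered grid once the voltage is off. Amplitude does affect that outcome, but you shouldn't assume that 14 Vrms makes it dependable. Descending through the crossover leaves fewer defects.

Your range brackets the crossover, which is 1.74 kHz at 20 °C. Make sure it continues to do so as the temperature drifts overnight. Keep 8 Vrms throughout the descent, add a dwell at 1 kHz, and then cut the output. Leave tens of seconds for switching, and trigger the camera after the texture has settled.

Take one frame without polarizers, so that faint lines aren't missed. Occasional defects may survive, while the dark, winding bands in crossed-polarizer frames are a normal part of the erased texture.

Run a few supervised cycles first. Should grid patches persist, check that the ramp spans the crossover, then try slowing it or increasing its voltage. Start the overnight run with the full ramp and dwell in every cycle.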